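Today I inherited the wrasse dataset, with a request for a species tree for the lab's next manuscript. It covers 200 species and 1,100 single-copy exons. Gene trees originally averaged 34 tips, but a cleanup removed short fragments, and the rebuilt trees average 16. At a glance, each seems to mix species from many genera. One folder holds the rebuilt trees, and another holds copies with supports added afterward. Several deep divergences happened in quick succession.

The cleanup took us from 83% to 92% of species missing per gene, and that drives my choice. I'd normally use hybrid weighted ASTRAL, which outperforms ASTRAL-III when 20–60% are randomly absent. By 80% that order can flip. Above 90%, ASTRAL-III can also go wrong, even if it coped before filtering. Here is my plan.

1. I'll calculate the missing fraction for every gene and plot occupancy by clade to confirm the scatter. Clade-restricted loci would point me to support-weighted ASTRID, though I could only vouch for that up to about half missing.
2. I'll take the folder without added supports. Adding them can resolve polytomies among identical sequences arbitrarily. ASTRAL-III ignores supports anyway, and I needn't collapse weak branches.
3. I'll run Asteroid, unweighted ASTER and ASTRAL-III on that same input. This is the essential step, and Asteroid is likeliest to be the most accurate.
4. I'll rerun ASTRAL-III with Asteroid's splits added to its search space, which should largely repair its trouble at this sparsity.
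5. If I use ASTRID as a quick extra opinion, I'll make sure it imputes distances for species pairs that never share a gene. Its performance is uneven on data this thin, so I'll read its tree against the other three.
6. I'll list the clades that conflict and show them as uncertain in the manuscript.
7. If the choice remains close, I'll simulate genes on a plausible wrasse tree, impose our exact absences, and re-estimate trees and supports from the reduced alignments. Then I'll compare Robinson–Foulds errors across paired replicates, including weighted ASTRAL.

I mustn't write that weighting itself causes the reversal, since the programs also search differently. The evidence is narrow, Asteroid and unweighted ASTER lack a direct comparison with weighted methods, and more genes or newer software could alter the ranking.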